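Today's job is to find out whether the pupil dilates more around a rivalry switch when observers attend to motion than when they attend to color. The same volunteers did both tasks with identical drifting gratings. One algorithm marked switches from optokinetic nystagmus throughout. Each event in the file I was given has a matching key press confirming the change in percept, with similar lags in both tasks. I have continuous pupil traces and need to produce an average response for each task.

What matters here is that I am averaging around confirmed events. Nobody is asking how many occurred per minute.

Nystagmus detectors cause trouble when their counts are compared as rates. False alarms can lift a slow switcher's total, while missed switches pull a fast switcher's total down, so real differences tend to look smaller. For that question I would estimate the hit fraction and false alarm rate before comparing anyone.

In this file, each detection lines up with a reported switch, and both tasks went through the same algorithm. A missed switch mainly costs me one epoch. Since I divide by the number of epochs I actually have, it does not scale down the average dilation. There is nothing for a rate correction to do.

So I'll proceed normally. I will handle blinks identically in both tasks, cut epochs around the marked times, subtract a common pre-switch baseline window, and average within each volunteer and task. Then I'll compare dilation in a window chosen beforehand and report the paired difference with its confidence interval.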